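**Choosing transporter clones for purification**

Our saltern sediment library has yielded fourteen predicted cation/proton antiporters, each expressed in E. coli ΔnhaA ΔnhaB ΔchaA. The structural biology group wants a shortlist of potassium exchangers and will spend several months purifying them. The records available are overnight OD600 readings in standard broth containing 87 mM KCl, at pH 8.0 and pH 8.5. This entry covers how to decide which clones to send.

A shortlist drawn straight from those readings could include inactive clones and omit good ones. Supplemental potassium lets the host grow at pH 8.0 with no help from an insert, while pH 8.5 can suppress even cells with a real K⁺/H⁺ antiporter. Screen again before choosing.

1. **Prepare pH 8.0 medium with no added KCl.** This is the change that makes growth depend on the insert. Each litre takes 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid, titrated with Tris base. Avoid NaCl, KOH and NaOH, which add unwanted cations. The nutrients provide sufficient potassium. Prepare a pH 7.0 batch too.
2. **Set up three controls.** Empty vector shows the host's own tolerance, a known K⁺/H⁺ antiporter shows that rescue is possible, and a Na⁺(Li⁺)-only antiporter reveals rescue by stray sodium.
3. **Match the inocula.** Preculture in the pH 7.0 medium to an OD600 of 1.0 and seed both media at 1%, so that all cultures start alike.
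4. **Record OD600 after 24 hours at 37 °C.** Rescued cells may lag long enough to look negative the next morning.
5. **Judge the controls first.** This procedure has been tried on few transporters, and trace cations vary between batches. Require growth of all strains at pH 7.0, with the positive control growing and both negatives failing at 8.0. Otherwise, try small steps from pH 7.5 to 8.5 and adopt the mildest that separates them.
6. **Retest negative clones with 87 mM KCl.** A low-affinity transporter might need it, so look for growth beyond the vector's.
7. **Treat KCl tolerance at pH 7.0 as supporting evidence only.** Its useful window is narrow, at around 0.9 M.
8. **Confirm before sending.** Growth is indirect evidence, so shortlist clones whose everted vesicles show acridine orange dequenching with sodium-free KCl.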